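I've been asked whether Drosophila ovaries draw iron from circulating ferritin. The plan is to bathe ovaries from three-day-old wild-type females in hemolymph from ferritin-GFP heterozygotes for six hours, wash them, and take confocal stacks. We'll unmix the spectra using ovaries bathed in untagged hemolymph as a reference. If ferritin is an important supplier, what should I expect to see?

Yolk autofluorescence is the obvious nuisance, but the reference spectra should take care of it.

What bothers me more is that I'm asking about a cargo while watching its container. When each container holds a great deal, a tissue can meet its needs with too few of them to detect. A bulky label on the outside might also stop them being accepted.

I'll work out tags per iron atom. A ferritin cage holds up to 4,500 atoms, and heterozygotes make mixed cages, probably with only a few GFPs each. That's around 1:1,000, against about 1:1 for tagged fly transferrin. So I might see nothing even if the hypothesis is right, and then cross off a real source. In the prothoracic gland, ferritin-GFP does escape detection although ferritin apparently supplies iron. Whether dilution or obstruction is responsible isn't settled, and for ovaries I have only a suspicion.

I'll therefore propose testing whether ferritin relieves iron starvation. I need ovaries that are short of iron but traffic vesicles normally. AGBE knockdown provides that in the gland, but here I'll have to validate a model, perhaps chelator-fed females, along with a marker that recovers when iron returns. Then I'll compare medium alone with hemolymph from untagged donors reared on supplemented or chelated food. I'll also test ferric ammonium citrate, and hemolymph from iron-fed donors with a verified transferrin-1 knockdown. If ferritin is a supplier, recovery should require iron-fed donors, persist without transferrin, and not be matched by free iron.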